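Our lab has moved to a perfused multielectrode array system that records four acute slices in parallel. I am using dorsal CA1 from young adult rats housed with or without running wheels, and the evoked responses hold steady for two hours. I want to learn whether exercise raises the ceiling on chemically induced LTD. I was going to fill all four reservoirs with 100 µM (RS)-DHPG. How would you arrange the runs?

Load vehicle, 300 µM, 1 mM and 3 mM instead, rotating chambers between rats. Whatever electrodes you use, expect 100 µM to reach only halfway to the ceiling, as the dorsal EC50 lies around 120 µM. Runners could look better there simply by being more sensitive.

Perfuse for ten minutes and read LTD after 40 minutes of washout. Compare groups at 1 mM, provided 3 mM gives similar depression in each. This range is not well characterised, so also monitor fibre volleys and test that joint mGlu1 and mGlu5 blockade prevents the effect.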